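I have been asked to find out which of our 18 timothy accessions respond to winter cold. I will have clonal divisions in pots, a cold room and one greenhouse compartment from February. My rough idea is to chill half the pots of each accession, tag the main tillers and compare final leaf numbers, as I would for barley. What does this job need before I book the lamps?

Above all, it needs heading records. In greenhouse timothy, leaf number usually barely moves even when cold nearly halves the time to heading, so my barley habit would mislabel responsive accessions. I will grow chilled and unchilled pots together, date each head and list plants that never head separately. Earlier or more complete heading after cold will count as a response. Day length matters too, since 12 h prevents flowering and 20 h can hide a cold requirement. I will book 16 h lighting and state that photoperiod beside every classification.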